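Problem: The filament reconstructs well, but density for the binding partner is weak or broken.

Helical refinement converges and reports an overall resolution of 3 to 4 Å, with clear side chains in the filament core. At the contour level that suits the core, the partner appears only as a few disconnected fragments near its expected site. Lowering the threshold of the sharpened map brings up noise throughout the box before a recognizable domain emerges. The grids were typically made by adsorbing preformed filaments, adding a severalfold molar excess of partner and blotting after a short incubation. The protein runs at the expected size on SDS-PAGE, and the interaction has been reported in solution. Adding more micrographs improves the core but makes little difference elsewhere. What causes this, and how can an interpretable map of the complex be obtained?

The likeliest cause is partial occupancy. The filament drives alignment, so empty and occupied sites are averaged together, and sharpening suited to the core then fragments the weaker partner. More micrographs leave that proportion unchanged. The other main causes are partner flexibility and imposed symmetry that the partner does not share.

First inspect the unsharpened map filtered to 8 to 10 Å. A weak but correctly shaped domain suggests low occupancy, density fading away from the contact suggests flexibility, and overlapping copies suggest the wrong symmetry.

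For low occupancy, symmetry expand, subtract the core and classify without alignment in a soft mask around one site. In RELION, try four to six classes and T values of 20 to 100. Refine occupied classes locally and filter by local resolution. The same approach can separate conformations, although continuous motion may limit you to docking a domain. If the partner spans several subunits, reprocess using its own repeat.

If too few sites are occupied, measure binding by cosedimentation in the grid buffer. Absolute concentration matters more than molar excess, so aim for free partner at ten times the Kd, often 20 to 50 µM. Lower the salt, apply twice for 30 to 60 seconds each, and avoid washing with plain buffer. If binding is good in solution but lost on freezing, try mild glutaraldehyde crosslinking or a tighter-binding construct.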